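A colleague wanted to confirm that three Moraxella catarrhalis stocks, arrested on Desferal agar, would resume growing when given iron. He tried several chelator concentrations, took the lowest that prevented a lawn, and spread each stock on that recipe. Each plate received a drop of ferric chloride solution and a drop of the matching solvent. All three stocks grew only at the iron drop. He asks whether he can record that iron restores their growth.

Record the result as it stands and keep the plate recipe. Choosing the lowest concentration that prevents a lawn causes trouble when growth on a protein such as transferrin is credited to its receptor, because iron may reach the cells by other routes. Such claims need a chelator range established with a receptor-null strain. Here the drop contained ferric chloride, so there is no carrier protein or receptor to bypass, and uptake by any route answers the question. Growth at the iron drop, with none at the solvent drop, supports his conclusion.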